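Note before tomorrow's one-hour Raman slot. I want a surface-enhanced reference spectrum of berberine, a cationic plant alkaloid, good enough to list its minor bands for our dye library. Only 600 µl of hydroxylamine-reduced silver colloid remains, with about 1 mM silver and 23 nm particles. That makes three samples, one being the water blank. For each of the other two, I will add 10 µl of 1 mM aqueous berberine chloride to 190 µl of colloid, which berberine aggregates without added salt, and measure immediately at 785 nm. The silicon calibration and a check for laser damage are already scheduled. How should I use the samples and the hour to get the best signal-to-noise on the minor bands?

Longer acquisition is the obvious route to weak bands, but it only helps while the sample stays enhancing, so it is worth checking what your mixture will do. Fluorescence should be minor at 785 nm, laser damage is already covered, and your final 50 µM berberine is too dilute for ordinary solution Raman to interfere.

How does that dose compare with the available surface? One millimolar silver in 23 nm spheres provides about 2.7 square metres per litre. Allowing half to one square nanometre per molecule, a monolayer takes roughly 5 to 9 µM berberine. You would be adding five to ten times that, so most of it cannot contribute enhanced signal.

The excess might be harmless if something else controlled aggregation. Here the cation itself neutralises the negatively charged particles, so its dose also governs how quickly they clump. At 785 nm you need clusters, since isolated particles this small enhance poorly, but saturating the surface risks driving them rapidly into coarse flocs that enhance less and settle out of the focus. Measuring immediately might catch the peak while leaving little time to average. Two identical samples would repeat the same failure.

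Going too low could leave the colloid unaggregated, but that is recoverable, because you can add berberine and cannot remove it. I am fairly confident that 50 µM exceeds saturation, and less sure where the optimum lies, so the first sample should find it.

Dilute your stock to 40 µM and add 10 µl to the first 190 µl, giving 2 µM. Record consecutive short spectra for a few minutes, then raise the concentration to about 5, 10 and 20 µM with small additions of stronger stock, stopping when a minor band's signal-to-noise no longer improves. Allow twenty minutes for this and five for the blank. Make the last sample in one addition at the best concentration, and spend the remaining time collecting separately saved frames. Average those from the strong, stable period, and list the bands that recur in both samples but not the blank.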